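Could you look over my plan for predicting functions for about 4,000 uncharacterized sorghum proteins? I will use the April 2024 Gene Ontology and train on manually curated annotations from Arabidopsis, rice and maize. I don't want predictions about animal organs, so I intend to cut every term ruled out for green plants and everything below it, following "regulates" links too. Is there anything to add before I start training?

Your training labels come from curators matching published evidence to terms, and some of those terms connect to branches barred from plants. In this release, your cut removes epidermal cell fate specification from Arabidopsis root genes and, through a "regulates" link, regulation of vasculature development from a rice gene. Your model could never predict either.

Generate the deletion list with and without "regulates" links, and intersect each with curated green plant annotations. For a few matches, read the sources, then transfer each annotation to a fitting plant term, exempt its term if sound, or remove it if unsupported. Prune what remains.

If many valid annotations match, instead allow all curated plant terms, plant-only terms and their ancestors. Inspect that set, because it admits some animal terms and misses unannotated plant ones.

The scientist replied, "Does anyone know why plant genes end up under those branches?"

The expert answered, "The cause isn't settled. The broad terms might be too animal-centered, or curators might have picked animal terms. Either way, review the matches before you train."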